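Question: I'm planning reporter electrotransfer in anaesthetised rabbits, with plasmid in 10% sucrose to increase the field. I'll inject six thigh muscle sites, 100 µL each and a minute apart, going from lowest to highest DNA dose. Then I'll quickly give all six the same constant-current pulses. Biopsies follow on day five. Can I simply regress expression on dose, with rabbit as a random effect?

Best answer: Your sites will be different ages when you act on them. Wherever an induced change wears off, age helps decide how much remains. In mouse lungs, for example, a macrophage dye shows up only temporarily in another cell type during allergen challenge, so what you find depends on the day you look.

Here, the low doses wait longest and probably retain the least field enhancement. That would exaggerate the dose response, and your regression couldn't separate dose from delay.

In mouse muscle, sucrose's conductance drop fades by about 40% in one minute and completely by five, probably because ions move in and fluid moves away. A minute's pause sacrifices around half the expression. For rabbits this remains a suspicion, which you can settle by measuring conductance and expression at one dose, with waits of zero, one and five minutes in separate muscles. For the dose series, have the stimulator armed and pulse each site immediately, before injecting the next.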